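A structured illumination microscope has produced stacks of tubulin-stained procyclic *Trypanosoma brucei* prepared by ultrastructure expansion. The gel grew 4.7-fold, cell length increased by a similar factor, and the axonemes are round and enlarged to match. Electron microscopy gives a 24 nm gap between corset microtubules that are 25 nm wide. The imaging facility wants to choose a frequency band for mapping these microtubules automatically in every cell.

The stripes repeat from one microtubule centre to the next, so their native period is d = 24 + 25, or about 50 nm. Expansion multiplies this by the corset's own factor L, giving an image period P = Ld and a Fourier peak at 1/P.

Substituting the gel factor G for L predicts 235 nm. However, structures in one cell can expand unequally, probably because their compositions differ, so neither cell length nor round axonemes establish that L equals G. The corset period is actually about 300 nm, an apparent sixfold expansion, and a tight window at 235 nm would miss it. That spacing belongs to the specimen, so sharper optics cannot remove the discrepancy. Since L is unknown beforehand, P must be measured.

1. Select about ten patches near the coverslip where microtubules lie parallel to the image plane.
2. Average only the planes containing that layer.
3. Take each patch's two-dimensional Fourier transform. Search perpendicular to the stripes over periods from 0.8Gd to 2Gd, here about 190–470 nm. This breadth matters most.
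4. Record the dominant band's limits, converting with period = 1/frequency.
5. Inverse-transform the band, which should reproduce the stripes. Then inverse-transform the remainder, which should largely lack them.
6. Centre the automated window on the measured mean and cover the variation between patches. Expect something like 240–380 nm around a centre of 300 nm.
7. Report the apparent L = P/d beside G. Dividing P by G would give a misleading native spacing of about 64 nm.

Hold preparation constant, since adhering live cells to glass flattens them and concentrated sucrose shrinks gels by about 10%. The 300 nm figure has limited support from one protocol, so let your own patches decide. Shrinkage in the electron microscopy reference could inflate L, but it would leave P and the correct window unchanged.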